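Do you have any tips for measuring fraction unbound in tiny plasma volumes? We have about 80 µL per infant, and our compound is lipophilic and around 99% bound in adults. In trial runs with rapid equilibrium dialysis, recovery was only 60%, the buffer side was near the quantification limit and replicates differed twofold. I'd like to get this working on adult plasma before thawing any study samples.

I'd switch to diluted plasma and presaturate the device. Your symptoms most likely reflect adsorption and too little signal, possibly with incomplete equilibration.

1. Dilute plasma tenfold in PBS, so that 30 µL supplies triplicate 100 µL chambers. Spike at about 1 µM, provided binding is linear, keeping DMSO at or below 0.5%.
2. Presoak the device with compound near the expected free concentration, then discard the solution. Approach equilibrium from both sides to check that this doesn't bias the result.
3. Compare 4, 8 and 24 hours at 37°C with shaking, controlling pH at 7.4. Incubate plasma separately too, because loss there points to instability or precipitation.
4. Transfer buffer samples straight into blank plasma with low-binding tips, match the matrices, and precipitate with acetonitrile containing internal standard.
5. Calculate undiluted fu as fud/(D − fud × (D − 1)), where fud is the measured fraction and D is the dilution factor. A true 1% reads about 9% at tenfold dilution.

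Low recovery alone needn't bias fu if you measure both sides at equilibrium. Before thawing infant samples, aim for replicate CVs under 20% and agreement between fivefold, tenfold and twentyfold dilutions. Infant plasma has less alpha-1-acid glycoprotein, so check saturation, ideally in cord plasma.

If equilibration remains too slow, try flux dialysis. If adsorption dominates, try small-volume ultracentrifugation, watching for lipoprotein contamination.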